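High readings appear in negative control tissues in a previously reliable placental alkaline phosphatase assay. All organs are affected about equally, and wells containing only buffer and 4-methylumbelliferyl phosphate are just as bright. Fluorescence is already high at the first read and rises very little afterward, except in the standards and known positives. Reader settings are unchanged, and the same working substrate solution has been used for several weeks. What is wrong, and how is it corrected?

The working substrate has almost certainly hydrolyzed. Over weeks in solution, 4-methylumbelliferyl phosphate releases fluorescent 4-methylumbelliferone, so every well starts bright, including those without tissue. The nearly flat readings afterward show that the product was already there, while the rising standards and positives show that the enzyme reaction still works.

Discard the solution and make a new one from powder or an unused frozen stock, in fresh buffer. Before using more samples, compare old substrate, new substrate and buffer alone for about 30 minutes. The new solution should start much lower and stay nearly flat.

If it is also bright while buffer alone is dark, the stock has degraded and needs replacing. A fresh blank that climbs steadily suggests phosphatase contamination from microbes or a pipette used for standards, so replace the water, buffer and reservoirs. If buffer alone is bright, check the buffer and plate for fluorescent contamination.

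Rerun the affected samples from stored homogenate. Existing slopes may be usable if the detector was not saturated and the standards remained linear, but weak positives and single endpoint readings should be repeated.

To prevent a recurrence, keep concentrated substrate in single-use aliquots at minus 20 °C, protected from light, and dilute it into alkaline buffer on the day. Logging the raw blank from each run will reveal deterioration early.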